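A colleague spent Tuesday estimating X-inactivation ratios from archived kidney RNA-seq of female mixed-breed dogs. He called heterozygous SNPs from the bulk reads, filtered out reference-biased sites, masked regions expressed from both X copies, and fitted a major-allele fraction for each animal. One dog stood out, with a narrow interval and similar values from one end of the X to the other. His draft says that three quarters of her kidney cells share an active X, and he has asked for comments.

The claim is premature. Some archived samples are imbalanced on autosomes too, even after bias filtering, and they can produce an equally precise, uniform X signal. For every dog, he should rerun the same variant calling, filters and folded fit on the two autosomes that best match the X in length. If either gives 0.60 or more, the sample must go, even when the other looks normal. If both are lower, the approximate cell fraction can stand. Until then, the draft should say only "X-linked allelic imbalance."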